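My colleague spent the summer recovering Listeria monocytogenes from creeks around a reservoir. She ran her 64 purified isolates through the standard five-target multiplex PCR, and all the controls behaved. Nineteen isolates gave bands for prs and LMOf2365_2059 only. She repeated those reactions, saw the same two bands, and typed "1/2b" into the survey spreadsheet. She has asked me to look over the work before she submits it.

Confirm those nineteen by core-genome clustering with references of known serotype, or by full O and H serology, before entering a serotype. Her two bands do not restrict them to 1/2b, 3b or 7. The 4b clone ST782 lacks LMOf2365_1900 and looks identical, as do 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both occur in surface water. Her repeats could never reveal either, because the gel reports gene content correctly while the antigens differ from what the key predicts. Meanwhile, those cells should read "PCR profile IIb, serotype unconfirmed."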